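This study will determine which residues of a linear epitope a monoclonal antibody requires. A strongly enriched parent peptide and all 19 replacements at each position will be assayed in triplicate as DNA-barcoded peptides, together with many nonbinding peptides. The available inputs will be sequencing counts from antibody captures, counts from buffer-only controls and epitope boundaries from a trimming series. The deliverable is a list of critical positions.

Counts will be converted to reads per million, and peptides will be binned by their abundance in buffer controls. After subtracting each peptide's control mean, we will calculate Z = (value − bin mean) / bin standard deviation, using each bin's 95% highest-density interval.

Flanking variants will be analysed first, because assuming that they are neutral would produce false contacts. For a cysteine-free parent under nonreducing conditions, we predict that introduced cysteine will depress enrichment at any distance from the epitope. No avidity gain from dimerisation is anticipated. Since support for this expectation is narrow, we will estimate the penalty here as the median ratio of flanking cysteine-variant Z to wild-type Z.

The remaining flanking variants will be grouped by amino acid and plotted against the wild-type range. We expect substantial departures in both directions, without a consistent trend by residue.

A position will be declared critical if at least 12 of its 19 substitutions have mean Z below 5. A cysteine result alone will never qualify. Calls will be checked against the trimming boundaries, and important affinity claims will require surface plasmon resonance.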